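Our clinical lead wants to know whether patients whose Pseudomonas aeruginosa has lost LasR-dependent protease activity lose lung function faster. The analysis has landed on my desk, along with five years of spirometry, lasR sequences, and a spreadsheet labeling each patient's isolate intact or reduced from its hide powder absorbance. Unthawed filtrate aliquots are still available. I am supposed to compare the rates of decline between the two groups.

My comparison depends on those labels, so they come first. Hide powder can make deficient clinical isolates look normal even when reference controls pass. Their patients would sit in my intact group and could blur a real difference. I'll have the aliquots retested, blind and density-matched, on skim milk agar and Elastin-Congo Red, with cutoffs between proficient and deficient controls. Isolates low on both become reduced, those retaining both become intact, and persistent splits stay separate. Since the mislabeling rate is unknown, I'll count the changed labels before modeling lung function with the new ones.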